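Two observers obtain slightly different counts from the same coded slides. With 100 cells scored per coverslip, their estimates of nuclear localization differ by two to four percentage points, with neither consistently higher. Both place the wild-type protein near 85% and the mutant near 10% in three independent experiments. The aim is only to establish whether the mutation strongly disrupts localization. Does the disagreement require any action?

No. A disagreement of two to four percentage points is ordinary for scoring by eye, and it is tiny beside a difference of about 75 points between wild type and mutant. It amounts to a few borderline cells per coverslip. If the observers chose their own fields, sampling alone would explain it, since a count of 100 cells has a standard error of three to four points at these proportions.

The slides were coded, neither observer reads consistently higher, and the result held in three independent experiments, so there is no need to recount or add a third scorer.

Average the two observers' values for each coverslip and plot the result for each experiment, taking n as three. State in the methods that two blinded observers agreed to within four percentage points, and go ahead and report that the mutation strongly disrupts nuclear localization.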